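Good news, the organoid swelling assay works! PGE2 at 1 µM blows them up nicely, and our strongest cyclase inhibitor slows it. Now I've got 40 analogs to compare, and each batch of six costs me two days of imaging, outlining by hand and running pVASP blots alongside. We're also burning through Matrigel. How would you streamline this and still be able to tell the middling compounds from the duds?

I'd screen all 40 in 96-well plates and save blots for the finalists.

1. Titrate PGE2 first and use roughly its EC50 to EC70, since 1 µM may saturate swelling and make middling inhibitors look dead.
2. Seed 30 to 80 organoids per 4 to 5 µL drop of 50% Matrigel.
3. Test analogs in triplicate at one concentration, where your best compound inhibits about 80%. Include that compound, vehicle and unstimulated wells on every plate, and repeat another day.
4. Load calcein green, image every ten minutes for an hour, and batch-segment in Fiji or CellProfiler. Normalize to starting area and rank by area under the curve.
5. Take the best eight or so, plus borderline cases, into dose-response curves, pVASP and a viability assay, because toxicity also stops swelling.

Swelling might survive partial cyclase inhibition even at low PGE2, so check pVASP or cAMP for a few apparent duds. If either falls, rank the series with a plate-based cAMP assay.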